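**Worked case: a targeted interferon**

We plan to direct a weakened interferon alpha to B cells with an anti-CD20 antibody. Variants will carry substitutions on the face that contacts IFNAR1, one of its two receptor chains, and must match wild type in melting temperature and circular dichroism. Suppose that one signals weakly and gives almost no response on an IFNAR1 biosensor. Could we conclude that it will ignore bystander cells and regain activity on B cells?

Misfolding is the customary concern, but the structural checks make it unlikely. The larger gap is that one component is standing in for a complex, whose other members may contribute much of the binding. A nanobody that recognises paired histones H2A and H2B shows the danger, since it gives blank blot lanes with either alone.

The biosensor lacks IFNAR2, the chain that binds interferon more tightly. Our variant might therefore still coat bystanders, and we could overestimate what another anchor adds. An IL-12 mutant that binds one chain poorly but cells well gains essentially nothing from targeting, probably because capture is intact. Whether interferon behaves that way needs testing.

Candidates should be prioritised by loss of binding to cells with the whole receptor. Titrate tagged variants without anti-CD20, over a range that saturates wild type, and subtract the flow cytometry signal from receptor-negative cells. Favour weak binders that still signal at high doses. Finally, divide the EC50 of an irrelevant-antibody fusion by that of the anti-CD20 fusion. A rescued variant should give a ratio well above one only when CD20 is present.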